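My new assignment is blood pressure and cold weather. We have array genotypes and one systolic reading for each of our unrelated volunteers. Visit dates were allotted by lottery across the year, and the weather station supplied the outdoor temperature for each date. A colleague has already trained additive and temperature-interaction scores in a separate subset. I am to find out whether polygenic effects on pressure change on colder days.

Could this interaction run backward? That happens when the exposure is heritable and the outcome modifies its genetic effects, which hides the outcome inside the product term. I would then need the exposure's polygenic score in the product.

Here the lottery and the weather set the exposure, and nobody's genes or blood pressure can alter either. Measured temperature is the right choice. In the held-out volunteers, I will fit pressure ~ additive score + temperature + interaction score + interaction score×temperature + covariates, and test the product using robust standard errors.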